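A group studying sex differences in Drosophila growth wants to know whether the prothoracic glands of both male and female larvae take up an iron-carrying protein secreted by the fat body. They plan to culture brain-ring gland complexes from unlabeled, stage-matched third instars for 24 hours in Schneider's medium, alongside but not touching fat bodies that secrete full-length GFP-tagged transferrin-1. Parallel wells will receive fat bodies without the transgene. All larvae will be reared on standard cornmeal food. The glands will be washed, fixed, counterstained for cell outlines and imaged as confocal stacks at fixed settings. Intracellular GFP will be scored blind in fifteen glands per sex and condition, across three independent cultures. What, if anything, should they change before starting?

The claim to be tested is a modest one, that glands of each sex take up a protein released by fat body. Follow the label through the experiment. Only the donor tissue makes GFP, and the tissues never touch, so GFP inside a gland must have arrived through the medium.

Could something else look like GFP? Ring glands can autofluoresce, especially after culture and fixation, but glands beside nontransgenic fat bodies reveal that background for each sex. Protein stuck to the gland surface could also mislead, but washing, cell outlines and confocal stacks let the scorer distinguish inside from outside. Fixed settings and blinding protect that judgment.

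One might ask for a secreted GFP control, since cells swallow some surrounding fluid indiscriminately. That would matter for a claim about selective, receptor-mediated uptake. Here, transferrin entering by any route still answers the question. Likewise, they need not trace iron unless they mean to claim iron delivery, and ordinary food gives no particular reason to expect uptake to be shut off.

A day in Schneider's medium is not life inside a larva, but it is a reasonable culture period, and badly damaged cells should be apparent from their outlines. Acidic compartments may dim GFP, which would make a negative result less decisive without creating a false positive. Fifteen glands per group across three cultures is thin for a subtle sex difference, yet reasonable for seeing clear uptake in each sex.

Finally, the tag could be clipped off and enter alone. The donors are described as secreting the full-length fusion, however, and nothing given suggests substantial breakdown afterward, so that possibility does not justify a redesign.

I would have them start as planned, with no changes. I am fairly confident the design can reveal appreciable uptake in either sex. Intracellular signal above the matched background in both would support the conclusion that male and female glands take up tagged transferrin in culture.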